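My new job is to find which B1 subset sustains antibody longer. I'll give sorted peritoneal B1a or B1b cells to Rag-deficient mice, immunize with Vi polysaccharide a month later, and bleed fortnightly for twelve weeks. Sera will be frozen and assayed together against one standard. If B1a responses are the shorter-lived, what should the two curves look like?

Assay drift shouldn't bend the curves, because all the time points will be measured together.

I'm less comfortable assuming that I'll be following the same population for four months. When a graft's membership shifts, a steady output can mean that one cell type has taken over from another.

B1a recipients can come to carry B1b cells too, perhaps because CD5 is lost or because a few contaminants thrive. If those cells respond, they could prop up a curve that would otherwise fall. I might see two similar plateaus and conclude that B1a responses last just as long. The evidence is thin and labs disagree, so I'll have to test this possibility.

I'll pair every final serum with a counted lavage, gate B1 cells without CD5, and then work out separate CD5-positive and CD5-negative numbers. I'll plot final specific IgM against each, within both groups, and against total B1 number to see whether engraftment explains it equally well. Responders can leave the peritoneum, so I'll count splenic antibody-secreting cells too. If late titers follow B1b counts even in B1a recipients, I can't credit their persistence to B1a cells.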